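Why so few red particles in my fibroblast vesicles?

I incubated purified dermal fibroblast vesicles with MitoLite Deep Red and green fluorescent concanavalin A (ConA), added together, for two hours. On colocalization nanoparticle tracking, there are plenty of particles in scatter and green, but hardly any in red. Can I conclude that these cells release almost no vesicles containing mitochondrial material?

Both dyes entered your tube at once. Although their targets differ, co-incubation with ConA can erase nearly all MitoLite detection, so you cannot conclude that yet.

Give fresh vesicles MitoLite first, in the dark at room temperature, trying one hour initially. Add ConA without washing and wait another hour. In each channel, divide fluorescent concentration by scatter concentration and compare with a matched tube containing only that dye. Evidence is limited, so this check matters. If the shortfall exceeds replicate variation, delay ConA further or use less.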